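A tool aimed at a whole population usually misses some members, and they go on living and working.

When CD4-Cre deletes a gene in mouse T cells, a few CD8 cells escape permanently. If the mutants decline with age, the escapers can fill the space, making the gene seem less necessary than it is.

When human neural progenitors are grafted into mouse brain, some silence their fluorescent reporter as they become neurons, even at a reputedly safe genomic site. Recording only visible cells possibly understates graft maturity. In each case, reputation substitutes for measured coverage.

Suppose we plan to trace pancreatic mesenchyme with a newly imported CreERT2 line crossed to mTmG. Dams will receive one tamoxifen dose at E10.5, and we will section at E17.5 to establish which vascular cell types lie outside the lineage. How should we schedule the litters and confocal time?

The schedule rests on one pulse giving enough coverage to make absence meaningful. Progenitors that stay unrecombined resemble the undeleted T cells, although they need no growth advantage to mislead us. Their descendants, like the dark neurons, go uncounted. We could exclude a real fate, and extra litters would share the bias.

Rosa26 reporters can differ more than tenfold in recombination. In lung traced with Wnt2-CreERT2, mTmG can miss capillary descendants that dimmer R26R-EYFP reveals. The cause is unknown and our driver may rank them differently, so schedule a pilot first.

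1. Cross driver heterozygotes to EYFP/mTmG mice, allowing several induced litters and tamoxifen-free controls.
2. Measure labelled fractions of live cells by flow cytometry, and calculate the reporter ratio within each litter.
3. Compare each cell type's share of labelled cells.
4. Book the main cohort and imaging around the more efficient reporter's yield, without using the ratio as a correction factor.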